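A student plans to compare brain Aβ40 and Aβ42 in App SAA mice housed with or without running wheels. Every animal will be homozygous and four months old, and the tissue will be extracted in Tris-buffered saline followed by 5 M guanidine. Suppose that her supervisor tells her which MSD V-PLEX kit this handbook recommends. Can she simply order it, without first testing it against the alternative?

Yes. In brain from these mice at this age, the recommended 4G8 kit picks up Aβ more sensitively than the 6E10 kit. The size of its lead is unsettled, but her choice does not depend on that.

1. Order the 4G8 kit. Switching to 6E10 because the Arctic mutation lies in the 4G8 binding site sounds sensible, but it sacrifices sensitivity here.
2. Keep the planned age, genotype and extraction, because those are the conditions under which the ranking is known.
3. Load the saline supernatant neat and the guanidine extract at 1:20 in Diluent 35. Both peptides are detectable this way.
4. Give Aβ42/Aβ40 along with the concentrations, as division removes any detection effect that the two have in common.
5. Reserve the comparison of Arctic and mouse peptide spike recovery for work that compares absolute concentrations between genotypes. Her runners and sedentary animals make identical peptides, so she should go straight to measuring them with the 4G8 kit.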